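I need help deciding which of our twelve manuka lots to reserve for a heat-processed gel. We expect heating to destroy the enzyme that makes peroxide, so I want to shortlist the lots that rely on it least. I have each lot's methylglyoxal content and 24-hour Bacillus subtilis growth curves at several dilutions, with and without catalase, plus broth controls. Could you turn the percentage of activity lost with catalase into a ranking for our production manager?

That ranking could reject good lots. Catalase can partly undo inhibition by methylglyoxal (MGO), so a lot rich in MGO may look more dependent on peroxide than it is. The error need not be equal across lots, and your present curves cannot measure it.

Repeat the assay with artificial honeys matching the lots' MGO contents, at identical dilutions, each with and without catalase. Include sugar-only wells and broth with and without enzyme.

Score delays, since dilute manuka mostly postpones growth. Take the time to 10% of the untreated maximum blank-corrected OD and subtract the appropriate broth control's time. Choose a common dilution at which wells cross within 24 hours.

For each lot, call its delay without catalase D, the hours catalase removes P, and the hours removed from its MGO match R. Its non-peroxide delay lies roughly between D − P and D − P + R. Rank on those intervals, treating overlaps as unresolved.

The adjustment has not been validated, so measure peroxide production too. Retest the shortlisted lots after heating, which may alter other components.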